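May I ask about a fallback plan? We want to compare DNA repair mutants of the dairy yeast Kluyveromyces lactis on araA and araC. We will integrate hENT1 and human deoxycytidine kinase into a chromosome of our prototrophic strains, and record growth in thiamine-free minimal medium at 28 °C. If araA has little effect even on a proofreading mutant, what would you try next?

People often blame plasmid loss first, but your genes will be chromosomal. More telling is that you provide a way in for two prodrugs, but an efficient activator for only one. A cell can be full of a precursor and remain unharmed if it converts that precursor slowly.

Since deoxycytidine kinase (DCK) favours araC, weak araA activation could make your repair genes look irrelevant to a stress that was hardly applied.

Saccharomyces cerevisiae suggests where to start. On defined medium lacking thiamine, adenine, uracil and leucine, its resistance to both drugs lies mainly in the first phosphorylation, and human adenosine kinase (ADK) with DCK overcomes it using native uptake alone. For K. lactis, that is only a suspicion.

To test it, add human ADK to your parent and proofreading mutant, and also build versions with both kinases but no hENT1. Confirm the proteins by blot, keep those four supplements out, and run a dose series around 10–20 μM and upward beside the original strains. A gain in araA sensitivity with ADK would implicate activation. If the transporter-free versions respond as well, use just the two kinases throughout.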